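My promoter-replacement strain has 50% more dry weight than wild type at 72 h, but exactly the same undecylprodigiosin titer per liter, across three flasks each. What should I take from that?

Your strain makes about a third less undecylprodigiosin per gram of biomass, since the same titer divided by 1.5 times the dry weight is 0.67. At 72 h, then, the replacement hasn't improved production, though one time point can't tell you that the promoter is weaker.

My first guess is a shift in timing. Undecylprodigiosin normally appears as growth slows, so a strain that grows for longer may start later and still be catching up. The promoter itself could contribute, since even a strong, nominally constitutive one such as an ermE derivative may start production later than the native one and sustain it longer. That depends on the promoter, host and medium, so it needs checking in yours. Next, the new promoter may give less expression during production, in which case a stronger or later one would help. Alternatively, expression may be fine, with both strains limited by precursors or another pathway step. Pigment is normally too small a share of the biomass for its cost to explain 50% more growth, so also consider differences in inoculum, pellet size or the particular clone.

I'd repeat with matched spore inocula, springs in the flasks and two or three independent clones, measuring titer and washed dry weight every 12 h until both strains are red, then daily to 120 h, or longer if the titer is still rising. The pigment stays with the cells, so extract the mycelium with acidified methanol and read at 530 nm. Use similar amounts of biomass and re-extract until the pellet is pale, because incomplete extraction of a heavier pellet could hide a real gain. If your strain makes actinorhodin, remove it first with an alkaline wash.

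Save mycelium at 24, 48, 72 and 96 h for RT-qPCR of the gene behind the new promoter and a red gene from another transcript, so you can tell a late promoter from a weak one. If the titer overtakes wild type later, simply harvest later. If transcripts stay low, change the promoter, and if only your target rises, try extra redD to lift the whole cluster. High levels of both with an unchanged titer point toward supply, so try feeding proline or changing the medium.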